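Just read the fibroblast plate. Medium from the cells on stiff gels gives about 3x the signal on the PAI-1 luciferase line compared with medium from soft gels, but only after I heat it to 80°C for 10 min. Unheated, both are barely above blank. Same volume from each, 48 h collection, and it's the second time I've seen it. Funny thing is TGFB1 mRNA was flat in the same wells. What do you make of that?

My best bet is that the stiff cultures have more latent TGFβ in their medium, since heating releases it from latency. Flat TGFB1 mRNA is quite compatible with that.

I'd check cell number first. Fibroblasts generally attach and proliferate better on stiff gels, and normalized qPCR wouldn't reveal that, whereas equal volumes of medium would. Your RNA yields offer a rough check today. Next time, normalize to nuclei or DNA.

If the difference survives, the cells may be secreting more or retaining less in their matrix, or the soft gels may be trapping more protein. Alternatively, the signal could be TGFβ2 or TGFβ3, which the reporter also detects, so run both on your existing cDNA.

On the next plate, dilute the heated media alongside a TGFβ1 standard curve, since threefold in light needn't mean threefold in ligand. Include pan-TGFβ and TGFβ1-specific neutralizing antibodies, plus heated medium from cell-free gels of each stiffness, because serum contains latent TGFβ. Collect in low serum or 0.1% BSA if the cells tolerate it. Assaying a heated extract of the cell layer will help separate production from retention.

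The quiet unheated samples don't rule out greater activation on stiff gels, because active TGFβ is mostly consumed locally. To test that, coculture the reporter cells directly with the fibroblasts.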